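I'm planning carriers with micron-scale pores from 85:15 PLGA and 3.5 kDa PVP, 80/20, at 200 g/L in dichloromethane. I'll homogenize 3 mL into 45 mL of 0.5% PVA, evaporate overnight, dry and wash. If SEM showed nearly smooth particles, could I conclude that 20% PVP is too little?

You'd be judging from one heavily loaded condition, and past an optimum, more input brings less result. Excess diaminopropane crosslinker, for example, lowers an acetoacetate network's softening temperature, probably by forming rings instead of links. Your surplus is oil, nearly 7% of the bath, which may keep droplets liquid while PVP escapes. Smooth particles are to be expected, so no, you could be discarding a workable blend.

At 80/20, pores are micron-scale at 2–2.5% oil to water and small or absent from 3%. Going below dichloromethane saturation, about 1–1.5%, overcorrects, as 1% gives submicron pores. Start at 0.9 mL and, because the evidence is limited, compare 1.5%, 2.5% and 3% by SEM before changing the PVP fraction.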